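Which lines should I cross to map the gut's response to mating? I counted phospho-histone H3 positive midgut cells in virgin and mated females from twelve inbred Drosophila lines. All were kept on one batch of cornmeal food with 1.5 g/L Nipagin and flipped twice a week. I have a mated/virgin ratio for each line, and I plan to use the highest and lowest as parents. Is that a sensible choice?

**Best answer:** First check that your lowest line really responds weakly. Virgin vials can grow microbial slime despite preservative, probably because no larvae churn the surface. Microbial stress can raise mitoses severalfold, so a responsive line can get a ratio near one. Your cross would then rest on a husbandry problem.

Look for high absolute virgin counts, and inspect virgin vials daily for a glossy or sticky film. If you find it, repeat with about 3 g/L Nipagin for both groups, matching solvent and flipping every one or two days. That dose comes from practical experience, so confirm that surfaces stay clean and that survival and egg laying remain normal. Decide in advance to exclude slimy vials, report exclusions by group, and treat vials as replicates.

Run your original conditions alongside. If virgin counts fall and a mating difference appears, the old ranking was probably misleading. If both groups stay low, verify mating and sampling time. Then choose parents using the ratios and confidence intervals from clean vials.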